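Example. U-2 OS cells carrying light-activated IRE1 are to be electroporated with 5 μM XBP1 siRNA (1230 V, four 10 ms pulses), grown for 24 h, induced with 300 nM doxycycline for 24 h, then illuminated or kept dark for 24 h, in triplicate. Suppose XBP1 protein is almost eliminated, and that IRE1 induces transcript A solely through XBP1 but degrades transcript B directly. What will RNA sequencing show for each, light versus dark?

Light activates the IRE1 RNase, which both splices XBP1 mRNA and cleaves certain other transcripts. The siRNA removes the XBP1 message, and hence the transcription factor, but leaves the RNase intact. Transcript A therefore loses its only route to induction, whereas transcript B can still be cut.

Might electroporation or the siRNA itself stress the cells enough to distort this? Illumination begins 48 h after the pulses, by which time acute stress should have largely subsided. The light and dark cultures also receive the same pulses, siRNA and doxycycline, so any lingering shift in baseline is shared. To hide the response, that stress would have to keep IRE1 almost fully active in the dark, which is implausible after two days of recovery. Any stray splicing would also yield very little XBP1 protein.

Sequencing will show **little or no induction of transcript A**, with a light-to-dark ratio near 1, while **transcript B will still fall in the light**, with a ratio below 1.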